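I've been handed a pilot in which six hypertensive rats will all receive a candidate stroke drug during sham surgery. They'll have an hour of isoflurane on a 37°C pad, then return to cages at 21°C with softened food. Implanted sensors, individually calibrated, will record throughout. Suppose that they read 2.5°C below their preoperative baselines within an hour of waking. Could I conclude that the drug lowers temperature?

Sensor error would be the first suspicion, but individual calibration rules out an offset that large.

The difficulty is that two things happen together: a treatment starts and a support stops. If the subject can't yet regulate itself, withdrawal alone produces a change, which a before-and-after comparison assigns to the treatment.

These rats leave the pad with their thermoregulation probably still weakened by anesthesia. I might label the drug a cooling agent, and dismiss any later protection, when it had no such action.

I couldn't draw that conclusion. Rats given only vehicle can go from 37°C on the table to about 34.5°C after some 45 minutes at 21°C, even with an anesthetic that clears this fast. I'll add a randomized vehicle group and place all cages half over 37°C mats for about six hours. With readings every five minutes through 24 hours, I'll compare each rat's minimum, time to minimum and time below 36°C. Only cooling beyond that of the vehicle group will count against the drug.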